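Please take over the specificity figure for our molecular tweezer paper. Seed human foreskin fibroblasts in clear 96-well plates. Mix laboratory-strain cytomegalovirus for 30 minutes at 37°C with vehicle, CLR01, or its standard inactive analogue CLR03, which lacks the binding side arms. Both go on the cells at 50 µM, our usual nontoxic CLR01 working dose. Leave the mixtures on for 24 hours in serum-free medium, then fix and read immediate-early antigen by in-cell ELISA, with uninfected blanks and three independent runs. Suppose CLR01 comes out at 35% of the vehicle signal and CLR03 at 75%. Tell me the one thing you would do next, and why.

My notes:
A 65% drop with CLR01 and a 25% drop with CLR03 would be tempting to present as mostly cavity-dependent inhibition. But this ELISA reports total antigen per well, and I need to know what has decreased before I label that axis as infection.

Direct interference with detection seems unlikely. CLR01 binds lysine and arginine, so it could bother antibodies or the enzyme, but fixation and repeated washes come between the compound and those reagents. CLR03's partial effect could be real, since it keeps the phosphates and cytomegalovirus attaches through heparan sulfate. Still, a small molecule with two phosphates is a poor substitute for a long polyanion, and chasing that mechanism assumes infection actually fell. Ordinary scatter might account for some of the 25%, though the three runs will already show that, and it would hardly explain 65%.

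Cell loss is harder to set aside. We call 50 µM nontoxic, but nothing I've been given says that was established over 24 hours without serum, or for CLR03 at all. Serum proteins offer plenty of lysines to soak up a tweezer, so the free dose here could be well above what our cells usually see. Stressed fibroblasts could detach during washing and take their antigen with them. Uninfected blanks only set the background and cannot reveal this. Even the gap between the compounds is no protection, because toxicity could depend on the side arms just as antiviral activity does. Losing a quarter of the monolayer would explain the whole CLR03 result.

So next I'll stain the existing fixed plates with DAPI and count nuclei in the vehicle, CLR01 and CLR03 wells, which takes an afternoon. Equal counts would support real reductions in antigen per cell, while counts that fall with the signal would mean this exposure can't support the figure. I think some CLR01 activity will probably survive, but I'm unsure enough about both percentages to hold the panel until then.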